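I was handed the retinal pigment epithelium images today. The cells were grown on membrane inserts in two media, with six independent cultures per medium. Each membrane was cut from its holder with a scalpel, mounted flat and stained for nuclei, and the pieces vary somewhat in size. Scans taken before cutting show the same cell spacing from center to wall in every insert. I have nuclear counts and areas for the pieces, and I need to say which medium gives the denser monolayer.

Does the uneven cutting matter? It would for ganglion cells in a dissected retina, where the rim is sparse and losing it pushes the average up. There I would have to compare a region preserved in every specimen.

But these monolayers were evenly packed right to the wall. The scalpel removed cells and area in equal proportion, leaving density unchanged, so matching regions would gain me nothing. I'll divide each piece's count by its own area and compare the media with one value per culture.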